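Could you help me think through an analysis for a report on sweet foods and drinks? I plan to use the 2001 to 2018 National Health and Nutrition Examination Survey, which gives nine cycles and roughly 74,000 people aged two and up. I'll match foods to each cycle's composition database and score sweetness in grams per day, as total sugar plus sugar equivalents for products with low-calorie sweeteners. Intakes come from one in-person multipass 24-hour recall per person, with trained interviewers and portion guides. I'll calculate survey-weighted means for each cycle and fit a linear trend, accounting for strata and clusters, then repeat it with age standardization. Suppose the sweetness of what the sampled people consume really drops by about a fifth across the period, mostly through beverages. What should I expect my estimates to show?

Let's start with what one recall gives us. It describes an individual's usual diet poorly, but we only need population means. With roughly 8,000 people per cycle, day-to-day variation largely averages out, and we've allowed for the survey design.

Next we should consider under-reporting, since people do omit sweet foods and drinks. Suppose true intake falls from 100 to 80 units and recalls capture 85% throughout. We see 85 falling to 68, which is still a fifth. To erase that decline, capture would have to rise from 85% to more than 100%. More plausibly, growing reluctance to report sugar might push capture down a little. A drift to 82% would give us a decline of about 23%, which leaves the conclusion intact. With broadly consistent multipass interviews, a drift large enough to dominate is unlikely.

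We might also wonder whether the composition databases lag behind reformulation. Matching each cycle to its own database limits that problem, and our sugar equivalents keep a switch to diet drinks from looking like lost sweetness. Some lag could blur the timing or shift the estimate by a few points, but it shouldn't hide a change this large.

So we should expect a clear downward trend of roughly 20%, mostly from beverages, with some wobble between cycles. That is a little over 2% of the starting level per cycle step. Absolute grams will probably be somewhat low, and age standardization should change the slope only modestly. We can report it as a decline in reported dietary sweetness.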